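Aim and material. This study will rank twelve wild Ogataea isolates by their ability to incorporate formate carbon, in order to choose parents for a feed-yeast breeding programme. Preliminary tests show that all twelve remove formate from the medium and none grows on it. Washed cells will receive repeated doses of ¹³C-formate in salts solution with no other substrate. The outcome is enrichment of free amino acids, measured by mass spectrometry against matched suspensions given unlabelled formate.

Primary endpoint. Isolates will be ranked at 24 hours. Residual formate will be measured at every dose, and any isolate whose specific consumption slows sharply beforehand will be harvested then and flagged.

Rationale. A longer exposure could make a capable isolate look inactive. Enrichment can reverse despite continued dosing, probably because energy-starved cells stop assimilating while unlabelled cell material keeps entering the free pools.

Sensitivity check. The endpoint is borrowed from sparse evidence in Komagataella phaffii and may differ here. A 72-hour sample will therefore measure any decline, but will not enter the ranking.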